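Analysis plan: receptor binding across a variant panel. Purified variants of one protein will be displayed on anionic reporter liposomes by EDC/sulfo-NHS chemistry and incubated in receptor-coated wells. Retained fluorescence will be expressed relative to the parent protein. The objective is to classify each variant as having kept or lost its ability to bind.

No loss will be assigned from a direct conjugate alone. For at least one receptor-binding domain, this coupling can abolish a working variant's signal while sparing a near relative with the same lysines. As a precaution, the primary comparison will use a shared biotinylated C-terminal Avi-tag, with equal loading on one neutravidin-liposome batch. Silent variants and the parent will undergo a dilution-series receptor ELISA uncoupled, using common-tag detection and blocker-only controls. Variants that bind there will count as binders. The rest will count as lost after folding, aggregation and a fresh preparation have been checked.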